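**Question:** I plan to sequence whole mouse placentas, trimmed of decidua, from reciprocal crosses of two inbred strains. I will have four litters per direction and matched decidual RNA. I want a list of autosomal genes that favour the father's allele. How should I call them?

**Best answer:** Your samples will include some adjoining tissue, and bulk measurements credit a neighbour's contribution to the target. In placenta, maternal cells at the invasion front probably carry in transcripts that are scarce in average decidua. These can escape correction, so even strong maternal bias in both crosses needn't mean imprinting.

To create a false call, though, the extra reads must push towards the bias you seek. The mother's cells supply only her alleles. They can hide a paternal preference, so your list may be incomplete, but they cannot manufacture one.

Use the standard analysis. Score one strain's allele share when maternally inherited minus its share when paternally inherited, apply the ordinary decidual correction, exclude as usual genes over threefold enriched in decidua, which can be overcorrected, and keep significant, replicated scores of −0.4 or below.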